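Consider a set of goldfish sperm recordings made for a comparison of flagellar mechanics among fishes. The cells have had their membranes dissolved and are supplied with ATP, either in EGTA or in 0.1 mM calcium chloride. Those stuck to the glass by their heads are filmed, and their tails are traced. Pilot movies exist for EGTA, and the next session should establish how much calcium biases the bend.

Every waveform comes from a cell that reactivated. With N cells in view and a beating fraction p, at most Np can be traced, regardless of frequency.

Now p depends jointly on ATP and calcium. In zebrafish, ATP raises frequency while lowering p, which can reach zero at pCa 4 with 150–200 µM ATP yet remain positive in EGTA. Maximizing speed, or optimizing in EGTA, can thus erase half the comparison.

Both conditions must share one ATP concentration to isolate calcium's effect. It follows that we should choose the one maximizing steady beating in the vulnerable condition, high calcium. Measure p at 50, 100, 150 and 200 µM in both solutions, holding ADP at 50 µM to limit frequency scatter. The zebrafish threshold is tentative and other species often accept millimolar ATP, so the goldfish counts must decide.

Finally, tangent angle combines an oscillation with a static bend. Pooling at least five frames across a cycle roughly averages out the oscillation, leaving θ(s) = κs + b along arc length s. Report the asymmetry |κ| together with p.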